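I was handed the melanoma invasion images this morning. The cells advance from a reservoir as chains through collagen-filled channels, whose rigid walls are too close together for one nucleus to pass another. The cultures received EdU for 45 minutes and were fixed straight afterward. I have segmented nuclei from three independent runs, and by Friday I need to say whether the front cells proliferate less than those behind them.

Most people would start by comparing EdU fractions by rank. That can mislead when G2 cells overtake their neighbors and divide ahead of where they replicated. Reports of that behavior are mixed, so in an open gel I would check with tracking. These channels prevent passing, however, so a follower cannot become the leader on its way to mitosis.

I will therefore calculate labeled nuclei over total nuclei at each rank and compare front with rear within each run. Assuming similar S-phase lengths, lower labeling in front will support lower proliferation there.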